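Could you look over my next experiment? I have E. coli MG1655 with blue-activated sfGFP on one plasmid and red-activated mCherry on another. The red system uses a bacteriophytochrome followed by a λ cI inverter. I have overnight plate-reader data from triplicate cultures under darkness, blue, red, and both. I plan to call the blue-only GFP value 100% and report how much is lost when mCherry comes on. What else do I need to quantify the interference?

Allow for GFP to rise when mCherry comes on. Your proposed 100% condition is full of cI, and that repressor may lower GFP without any designed connection to its promoter.

1. Label your conditions by repressor level. Expect high cI under darkness and blue alone, and low cI under red and both colors.
2. Using background-corrected GFP per OD, divide the both-colors value by the blue-only value for each replicate. Ratios above one favor cI-associated suppression, and ratios below one favor mCherry burden. Ratios near one leave cancellation possible.
3. Rebuild the red plasmid without the inverter and repeat the comparison. This is your most useful addition, because GFP becoming indifferent to red would implicate the inverter. Expect a reversed and possibly severalfold weaker mCherry response, so don't call it a load-matched control.
4. Extend both strains to an intensity grid, including zero and red around 1–2 µW/cm². Watch for mCherry under strong blue alone, which would mean that cI has already fallen.

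Few pairings have been examined, so rely on your own measurements for the effect size.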